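Glance at a colony blot of Pichia yeast secreting plenty of protein, and you might decide that the inducer, methanol, does nothing. The patches can be equally dark without it. Probably the promoter is slightly on, the membrane collects protein for hours, and the stain saturates.

You could misread tumour cells similarly. Give cells lacking the kinase LKB1 its "kinase-dead" K78I mutant, and their gene expression recovers, as though catalysis were unnecessary. Probably the mutant's small remaining activity suffices. In each case we've called something zero, and used a readout in which a little goes a long way.

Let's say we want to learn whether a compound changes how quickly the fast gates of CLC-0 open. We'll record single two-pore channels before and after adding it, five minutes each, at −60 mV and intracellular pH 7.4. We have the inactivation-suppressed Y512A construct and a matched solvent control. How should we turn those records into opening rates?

What have we called zero this time? The slow gate, which inactivates both pores together. It corresponds to the uninduced promoter or the crippled kinase, and our sum of closed time collects its output as the membrane collects protein. One 150 ms closure weighs as much as fifteen ordinary ones. Opening rates will come out low, and a compound that merely encouraged inactivation would seem to act on the fast gate.

No analogy gives you the size of the leak, so here it is. Y512A shuts its slow gate about once a second in these conditions, sometimes briefly enough to pass for fast gating. Use the far cleaner C212S if you can. Otherwise, fit the fast zero-current time constant and discard events over five times as long, about 50 ms at baseline, including their transitions. Refit that cutoff with the compound present, and report the fraction of time excluded in each condition.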